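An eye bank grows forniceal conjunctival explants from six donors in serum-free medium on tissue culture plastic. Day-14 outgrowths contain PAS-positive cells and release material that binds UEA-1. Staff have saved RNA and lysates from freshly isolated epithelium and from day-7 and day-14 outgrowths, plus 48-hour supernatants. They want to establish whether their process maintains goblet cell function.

Begin with a balance: mucin stored now equals starting stores plus synthesis, minus secretion and breakdown. Set synthesis to zero, and both staining and secretion remain possible until the stores empty. Neither observation therefore proves production.

Synthesis requires transcript, so the decisive measurement is MUC5AC RT-qPCR against the same donor's fresh cells. Define ΔCq as MUC5AC Cq minus the mean Cq of several stable reference genes. If each cycle doubles the product, the fraction retained is 2^−(ΔCq of culture − ΔCq of day 0). Ten extra cycles thus mean about a thousandth remains. A negative counts only when the references and day-0 MUC5AC amplify.

Synthesis should also replenish intact protein. Run reduced lysates on a 3–8% Tris-acetate gel, blot for MUC5AC, and quantify the smear around 500 kDa and above, since smaller bands can linger.

Finally, stores and secretion can shrink together without changing their ratio. Compare each separately between days 7 and 14, per unit cell protein.

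Accept the process only if all four measures hold up. Cutoffs have not been validated, so judge declines against variation among sister cultures.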